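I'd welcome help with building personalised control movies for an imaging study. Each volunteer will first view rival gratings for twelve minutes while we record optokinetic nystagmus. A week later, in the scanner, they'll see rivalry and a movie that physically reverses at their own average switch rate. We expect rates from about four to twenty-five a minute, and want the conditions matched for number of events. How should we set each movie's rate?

You are about to use an estimated count as a physical setting, so its absolute value matters for every person. Getting people in the right order won't suffice. If an estimator contributes a few events of its own each minute and overlooks a set proportion of real ones, it is accurate only where those errors balance. Below that rate it reads high, and above it low.

Your slowest volunteers would thus get movies busier than their perception, and your fastest would get quieter ones. You could mistake the resulting brain activity differences for something peculiar to rivalry.

Nystagmus-derived rates tend to be squeezed in just this way, understating differences between people even when they correlate near 0.9 with a reference. The account I've given is the probable one, though the evidence covers just one detector.

Add reported rivalry and replay to the first visit, sampling the whole range of switchers. Fit detected rate against reference rate, using replay to check that noisy reporting hasn't flattened the slope. With slope h and intercept f, set each movie to (measured rate − f)/h. Simply reducing smoothing may achieve nothing, as the missed switches need not be the closely spaced ones. Keep viewing conditions similar, since coefficients can shift without reporting, and before rendering the movies confirm that corrected rates follow the identity line in held-out data.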